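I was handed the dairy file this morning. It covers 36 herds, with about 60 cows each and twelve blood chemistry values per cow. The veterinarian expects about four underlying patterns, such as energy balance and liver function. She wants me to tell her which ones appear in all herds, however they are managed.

My instinct is to compare herdwise PCAs against a Tucker congruence of .95. But what would I conclude from .89? Very little, because each solution fits its own noise, and exactly shared components often miss that bar even when rotated for maximal agreement.

I need to impose sharing and see what it costs, which means common and cluster-specific simultaneous component analysis. After standardizing within herds, I'll fit Xᵢ ≈ Fᵢ[C, Bₖ]ᵀ by alternating least squares. The scores Fᵢ are uncorrelated with unit variance, C is identical everywhere, and Bₖ belongs to a cluster of similar herds. I'll choose the cluster count from a scree plot of models with nothing common, then start from that partition and 25 random ones.

The decisive output is explained variance as I free zero, one, two, three and four components. If freeing more than one barely helps, I'll report three as shared. Similar specific patterns could pass as common, and her four could be wrong, so I'll also inspect neighboring splits and try five components.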